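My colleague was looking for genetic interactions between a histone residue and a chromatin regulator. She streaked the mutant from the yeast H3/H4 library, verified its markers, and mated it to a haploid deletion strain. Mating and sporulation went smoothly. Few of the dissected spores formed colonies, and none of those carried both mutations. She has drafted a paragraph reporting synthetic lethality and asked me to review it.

The claim is premature. A library stock that has turned diploid mates normally, but produces a triploid whose spores often die whatever their genotype. With so few survivors, double mutants could be missing by chance.

She should cross the stock to wild type alongside a control cross. Widespread death there, with healthy control spores, would suggest a ploidy problem. To implicate the residue itself, she should integrate the allele into a fresh haploid, confirm ploidy, and repeat with independent isolates. Synthetic lethality is credible when double mutants die and their siblings live.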